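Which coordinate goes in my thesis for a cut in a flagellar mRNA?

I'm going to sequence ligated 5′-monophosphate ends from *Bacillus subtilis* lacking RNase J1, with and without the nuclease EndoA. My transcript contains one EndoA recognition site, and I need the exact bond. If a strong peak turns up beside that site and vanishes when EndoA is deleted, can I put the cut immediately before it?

**Best answer**

No. EndoA leaves a 5′-hydroxyl, which your ligation cannot capture. In *B. subtilis* without RNase J1, the peak lies two nucleotides downstream, and a single cut can also give peaks four or more downstream. Deleting EndoA removes original and shifted ends alike, so your control doesn't settle the position.

1. Start with the reads you get. Number the first nucleotide after the expected cut +1. Compare +1 with +3 at your site, at other expressed EndoA sites, and at the self-cleaving glmS ribozyme, which shows the same two-nucleotide shift.
2. Accept a peak if it exceeds 10 reads per million coding-sequence reads and 7.5 times the local background. For background, take the 90% winsorized mean of the downstream 50 nucleotides, skipping the nearest two.
3. Where +1 dominates, make no correction. Where nothing appears, you have learned nothing yet, so examine expression and cleavage as below. Where +3 or a later position dominates, locate the cut independently.
4. The key experiment is Rend-seq (end-enriched RNA sequencing). Fragment for 25 seconds and keep pieces of 15–45 nucleotides. It circularizes cDNA and thereby recovers the missing +1 end. Shifted ends can appear alongside it, and Rend-seq alone won't tell you their chemistry.
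5. Confirm by mapping the upstream fragment's 3′ end, which stays at the cut in a strain lacking PNPase, RNase R, RNase PH and YhaM. Use Rend-seq with T4 polynucleotide kinase dephosphorylation. This strain and yours both show EndoA cleavage that wild type doesn't, so name them in your thesis.

Without access to Rend-seq, the first thing to try is phosphorylating the RNA before ligation. That fix is unproven here, so make sure it restores +1 at glmS.

Don't just subtract two. Report the bond between the confirmed 3′ end and the adjoining 5′ end.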